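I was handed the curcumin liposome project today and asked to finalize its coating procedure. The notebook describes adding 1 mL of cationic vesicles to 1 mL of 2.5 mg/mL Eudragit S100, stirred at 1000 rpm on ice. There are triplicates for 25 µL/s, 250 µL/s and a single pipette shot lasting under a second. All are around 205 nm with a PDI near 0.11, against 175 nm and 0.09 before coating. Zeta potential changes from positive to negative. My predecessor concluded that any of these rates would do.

I first need to decide whether this agreement means what it appears to mean. It would be weak evidence if every batch had been made gradually. With an oppositely charged polymer, the vesicles that go in first reverse charge and probably adhere to those still arriving. A whole series of slow additions can then be equally aggregated, and only a very fast one would expose it.

Dividing volume by rate, I get 40 seconds for the slowest condition and four seconds for the next. The pipette shot took less than one. So the notebook already covers essentially simultaneous entry into well-stirred polymer, and that brought no improvement. The modest size increase and barely changed PDI also give me no sign of aggregation shared by all the batches. I can accept my predecessor's conclusion.

These are the steps I will take.

1. I will require size, PDI and zeta measurements on each uncoated stock, so that every preparation has a baseline.
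2. I will keep the recorded lipid concentration, buffer and coating time, with liposomes going into an equal volume of 2.5 mg/mL S100 at 1000 rpm on ice.
3. I will specify the pipette shot because it needs no pump, and note that the other two rates are acceptable.
4. I will set size and PDI limits from the existing replicates, refining them as batches accumulate. I will use the negative zeta potential only to confirm adsorption.
5. I will send a representative sample for routine electron microscopy, since a low PDI can conceal occasional clusters.
6. I will state that the procedure applies to this formulation and volume, and should be rechecked if either changes.

I see no reason to screen more rates or adjust the polymer concentration. I can draft the procedure this afternoon.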